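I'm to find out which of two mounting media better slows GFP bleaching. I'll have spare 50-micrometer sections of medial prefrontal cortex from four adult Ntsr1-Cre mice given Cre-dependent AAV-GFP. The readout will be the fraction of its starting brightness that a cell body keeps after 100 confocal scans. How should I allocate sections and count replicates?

A label characterized in one tissue is being used in another, where it may mark different cells and so mislead anyone who infers identity from it. Ntsr1-Cre marks layer 6 in motor cortex, but prefrontal reports disagree: sparse layer 5a cells projecting to accumbens in GN220, mainly layer 6 corticothalamic cells in a line listed as GN209. Whether founder line is responsible is untested. For tracing, I'd have to confirm the line, counterstain layers, and image accumbens and thalamus.

But am I inferring identity at all? Each cell is compared with its own starting brightness, and both media get tissue from the same brains. Whichever neurons light up, they hold the same GFP.

I'll alternate adjacent sections between the media, keep scan settings fixed, average within each mouse, and analyze four pairs. This job needs no layer mapping.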